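A parasitologist would naturally assume that worms living under a deer's skin come off with the hide. One Onchocerca species does, but another mostly stays on the carcass, so hide surveys can miss it altogether.

Likewise, dissecting a retina trims away its edge, where cells are sparse. Even perfect counting then gives too low a total and too high a density. In both cases, preparation removes something unlike what it keeps.

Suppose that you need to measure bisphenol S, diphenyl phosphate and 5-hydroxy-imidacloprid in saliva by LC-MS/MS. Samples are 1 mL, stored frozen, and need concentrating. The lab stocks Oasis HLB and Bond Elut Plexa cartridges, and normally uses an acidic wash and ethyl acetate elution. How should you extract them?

Extraction also keeps just one portion, and whatever attaches elsewhere goes uncounted. The eluate is your hide and the cartridge your carcass, so a stranded compound would suggest low exposure.

With these solvents and urine, HLB recovers the first two compounds much worse than Plexa, yet is far better for the third, a polar neutral. Suspect the same in saliva, and test it before fixing spike levels.

1. On each sorbent, run pooled saliva as blanks and as triplicates spiked before and after extraction.
2. Calculate each recovery as the ratio of before to after peak areas.
3. Seek missing analyte in the load effluent, the wash and a second elution with methanol.
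4. Choose the sorbent and eluent that favor the analytes needing most sensitivity, and give poorly recovered ones their own labeled standards.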